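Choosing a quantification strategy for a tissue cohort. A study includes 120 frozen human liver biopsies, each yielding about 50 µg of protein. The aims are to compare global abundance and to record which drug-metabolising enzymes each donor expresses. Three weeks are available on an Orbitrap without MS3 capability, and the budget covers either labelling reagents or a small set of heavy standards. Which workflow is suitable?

Use single-shot, label-free DIA and spend the budget on heavy standards. With MS2-only TMT, co-isolation compresses ratios and puts signal into channels from donors who lack an enzyme, so even nearly complete coverage wouldn't establish expression.

Digest about 20 µg per biopsy by plate-based SP3 or S-Trap after SDS lysis, which recovers membrane-bound CYPs and UGTs well. Inject 0.5 to 1 µg on a 90-minute gradient, covering roughly 400 to 1,000 m/z with windows sized to give at least six points per peak. Randomise preparation and run order, and inject a pooled QC every ten samples. At two hours per run, this takes about 12 days including controls. Process with DIA-NN or Spectronaut.

Choose two unique heavy peptides per priority enzyme, favouring those that are often absent, such as CYP2D6, CYP3A5, UGT2B17, GSTM1 and GSTT1. Order them early and spike them into every digest. Call an enzyme expressed when its peptides coelute with the standards, match their fragment ratios and clearly exceed background in blanks and, ideally, genotyped null donors. Never base these calls on imputed or transferred values.

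Even in separate runs, donors lacking a gene may yield a few of its unique peptides. For each enzyme, plot donors' unique-peptide coverage against mean intensity. If two groups emerge, report those with patchy coverage and trace signal as probably absent, and genotype a few, since this test's error rate is unknown. Otherwise, report abundance or below detection.

Use the remaining week for repeats and PRM on borderline donors. If your Orbitrap is too slow for good DIA, label-free DDA plus PRM is a sound fallback. Fractionated TMT would be preferable only if proteome depth mattered more than individual expression calls.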